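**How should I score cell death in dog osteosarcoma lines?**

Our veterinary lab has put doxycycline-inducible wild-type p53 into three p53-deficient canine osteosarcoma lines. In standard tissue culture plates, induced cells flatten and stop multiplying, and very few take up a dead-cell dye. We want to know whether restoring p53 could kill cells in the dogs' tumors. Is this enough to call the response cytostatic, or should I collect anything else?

Calling it cytostatic now could mean dismissing killing that your plates cannot show. Some tumor cells respond to p53 with arrest alone on plastic, but with arrest plus apoptosis in 3D matrix and in the animal. A staurosporine control won't settle this, because it can kill without p53. Measure death primarily in 3D, and carry monolayers through the same treatments.

1. Suspend cells in a cold mixture of three parts Matrigel and two parts medium. Start near 5,000 per well of a chambered coverslip, adjusting until control colonies stay apart. Solidify at 37°C and top with medium.
2. After about 48 hours, add your working doxycycline dose or vehicle and replace it daily. Treat the parental lines in both formats to check for doxycycline toxicity.
3. After 72 hours of induction, add calcein AM and ethidium homodimer directly to the gels. Harvesting first risks discarding dead cells. Count across several focal planes and calculate dead / (live + dead).
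4. Fix duplicate gels for an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. Quench the glutaraldehyde autofluorescence and inspect the background. Permeabilize, block, and incubate overnight with a cleaved caspase-3 antibody that recognizes the dog protein, trying 1:200 first.
5. Pulse additional wells with EdU to measure arrest. For flow cytometry, release colonies with cell recovery solution for 45 minutes at 4°C, then trypsinize.
6. Compare induced and vehicle cultures within each format for all three lines. Conclude apoptosis when the dead fraction and caspase signal both increase, provided death isn't restricted to large colony centers, where it can arise spontaneously.

If only the gels show killing, present both results labeled by format. Confirm with TUNEL and Ki67 in induced tumor grafts if available.

This advice derives from a mouse lung cancer model, and reports from other labs are mixed. Some cells die readily on plastic, so let your own comparison establish whether format matters in canine osteosarcoma.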